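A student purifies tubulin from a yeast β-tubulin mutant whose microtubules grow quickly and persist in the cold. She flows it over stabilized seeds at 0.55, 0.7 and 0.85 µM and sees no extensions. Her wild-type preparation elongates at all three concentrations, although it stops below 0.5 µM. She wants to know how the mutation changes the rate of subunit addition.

1. Which experiment comes first? She should dilute the pure mutant stepwise to well below 0.5 µM, because assembly-favoring tubulin may assemble in solution at wild-type loadings.
2. What if the proteins share no workable concentration? She should fit rate against concentration, v = kC − b, for each and compare the slopes k.
3. What if no dilution works? She should compare a 1:1 mutant and wild-type blend with pure wild type at her original totals, confirming that 0.425 µM wild type alone cannot grow. This thinly tested fallback needs repeats and describes only the blend.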